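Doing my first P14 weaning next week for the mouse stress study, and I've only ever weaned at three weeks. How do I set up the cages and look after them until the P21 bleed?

Give them warmth, soft food on the floor and twice-daily checks. At P14 their eyes are only just open and they've barely tried solids, so they can't rely on a hopper or bottle. Confirm that your protocol covers this age, and agree diet, supportive care and endpoints with your study lead and vet beforehand.

1. Prewarm the cages. Put half of each solid-bottomed cage on a regulated pad, aiming for about 30 to 32°C at the bedding on that side. Check it overnight before adding pups.
2. Keep littermates together, ideally four to six per cage, with shredded paper nesting and some of their old nest.
3. Weigh and mark each pup at weaning. Ask the vet about any under roughly 6 g or with eyes still closed, as they may need longer with the dam.
4. Check which food the study needs. Soaked chow supports growth but may leave resting corticosterone at control levels, while recovery gel alone can raise it, probably through undernutrition. For chow, offer a porridge in a shallow lid near the nest, fresh morning and evening, plus hydration gel. If recovery gel is specified, match the product and amount (for example, one cup for up to four pups or two for more, replaced every two to three days). Either way, provide a low, reachable spout. Dab a little food on each mouth to get them started, but don't syringe it in, as they aspirate easily.
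5. Weigh daily, and add a late check on the first two days. A brief stall is common, but on chow they should be gaining within about 48 hours. Dry any pups that get wet, and check for caked bottoms.
6. Call the vet the same day for about 10% weight loss, continued failure to gain or dehydration. A cold, limp or unresponsive pup needs immediate attention under your humane endpoints.
7. Add dry floor pellets from about P17 unless the protocol is gel only, and taper the heat once they're growing steadily. Avoid cage changes in the last 48 hours.
8. At P21, bleed at a fixed time early in the light phase, within three minutes of touching the cage, alternating groups and weighing afterwards.

Put the feeding plan on the cage card and log any extras, including rescue chow, because they can change corticosterone. A Monday weaning keeps the riskiest days off the weekend.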